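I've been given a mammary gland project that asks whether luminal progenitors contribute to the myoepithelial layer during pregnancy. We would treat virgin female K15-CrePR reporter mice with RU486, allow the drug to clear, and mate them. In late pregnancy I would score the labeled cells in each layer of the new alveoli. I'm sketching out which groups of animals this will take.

I need a group collected before mating, because myoepithelial cells labeled from the outset could mimic a luminal contribution. In adult mouse sweat glands, this driver hits both layers. Findings there vary by lab, and mammary tissue needs its own test. Using our reporter and dose, I'll stain for K8 and p63 shortly after induction and count each layer, with vehicle controls housed apart. Mating goes ahead only if luminal labeling is good and myoepithelial cells and controls are essentially blank. Otherwise, I'll revise the protocol and retest first.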